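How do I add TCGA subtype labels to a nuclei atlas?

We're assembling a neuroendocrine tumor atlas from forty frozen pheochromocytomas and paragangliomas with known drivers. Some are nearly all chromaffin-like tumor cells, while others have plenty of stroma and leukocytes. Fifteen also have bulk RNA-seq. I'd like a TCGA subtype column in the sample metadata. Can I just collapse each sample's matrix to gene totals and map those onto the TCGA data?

Collapse each matrix twice, once over all nuclei and once over neoplastic nuclei alone, identified by markers and confirmed by inferred copy number. Your version will generally sit with the same tumor's bulk profile. Sometimes, though, the normal nuclei draw it off, and the neoplastic-only version restores the pairing, despite TCGA having sequenced whole tissue. Different groups get different results here, so let your fifteen paired tumors decide.

Quantile-normalize both sets to the reference's target distribution. Correct platform effects separately in each set by subtracting, for each gene, mean(expression − reference coefficient for that sample's genotype). Keep the reference's highly variable genes, impute any you lack, mean-center, and project into the fixed reference UMAP with umap_transform. The neighboring bulk samples give provisional labels.

Then compare each version with paired bulk on both label and correlation. Use the one that does better across tumors, or either if they are level. For the twenty-five unpaired tumors, fill in the column where the versions agree. Where they conflict, look at the normal cells and subtype markers and enter the label as uncertain.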